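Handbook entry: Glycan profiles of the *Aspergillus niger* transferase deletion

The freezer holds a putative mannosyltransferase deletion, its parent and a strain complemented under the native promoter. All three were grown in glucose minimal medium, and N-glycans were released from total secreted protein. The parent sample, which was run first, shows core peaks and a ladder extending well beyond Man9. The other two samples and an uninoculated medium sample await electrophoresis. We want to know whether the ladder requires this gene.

1. Start with the parent's trace. A growth medium can conceal a deletion's effect when the parent fails to make the product in it, as happens with Och1-dependent glycans of *Aspergillus fumigatus* in minimal medium. Our parent already makes the ladder, so the existing cultures are suitable. Proceed with them.
2. Label and run the remaining samples as you did the parent, using glycans from equal amounts of protein for each strain. Check that the core peaks are strong, because a weak sample can appear to lack minor peaks.
3. Align the traces against Man5GlcNAc2 to Man9GlcNAc2 standards, so that drift between runs is not read as a change in size.
4. Inspect the uninoculated sample to exclude peaks contributed by the medium or reagents.
5. Call the ladder gene-dependent if it is absent from the deletion and blank and returns on complementation. If it persists in the deletion, report that the gene is not required for it under these conditions, allowing for redundant enzymes.
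6. Use mass spectrometry and mannosidase digestion before describing the ladder as mannose outer chains, because migration establishes neither composition nor linkage.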